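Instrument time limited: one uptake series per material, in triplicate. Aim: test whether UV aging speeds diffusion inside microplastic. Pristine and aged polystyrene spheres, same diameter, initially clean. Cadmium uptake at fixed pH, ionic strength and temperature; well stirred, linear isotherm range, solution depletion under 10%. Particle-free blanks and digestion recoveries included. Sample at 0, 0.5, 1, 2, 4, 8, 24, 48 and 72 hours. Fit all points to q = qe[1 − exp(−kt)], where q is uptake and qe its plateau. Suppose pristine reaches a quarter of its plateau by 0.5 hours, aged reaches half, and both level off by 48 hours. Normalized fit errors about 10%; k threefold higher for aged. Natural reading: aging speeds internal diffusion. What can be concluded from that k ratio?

The design handles several concerns well. Equal diameters remove the size dependence, low depletion keeps the driving concentration nearly constant, and blanks and recoveries address wall losses and extraction bias. Stirring should reduce external transport resistance, and both plateaus are observed.

The harder issue is what k measures. A single exponential tracks diffusivity only if uptake is one diffusion-controlled process with the same curve shape in both materials. That is reasonable for an organic solute dissolving into a uniform polymer. Cadmium, however, is a hydrated ion that enters polystyrene poorly, and UV aging creates oxygenated binding sites near the surface. These could fill quickly without any change in the interior.

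Could that explain an effect this large? Suppose a third of the aged capacity fills almost immediately, while the remainder follows exactly the pristine kinetics. At half an hour, uptake is one third plus a quarter of the remaining two thirds, which is exactly one half. Both materials would still level off at about the same time. The early points alone would give rate constants of roughly 0.6 and 1.4 per hour, approaching the stated ratio with no change in diffusion.

The fit does not exclude this. Forcing the curve through zero converts any rapid initial uptake into a larger k, and errors of 10% can conceal that mismatch. Triplicates improve precision but leave the ambiguity intact.

The existing samples can help without more instrument time. Refitting the nonzero times to spherical diffusion plus a free instantaneous fraction would test whether the slow component differs, although noise may leave that unresolved, and even a faster slow component could reflect cracks or surface reactions.

I would request that refit and report the threefold ratio only as a faster overall approach to equilibrium after aging. It does not establish faster internal diffusion.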